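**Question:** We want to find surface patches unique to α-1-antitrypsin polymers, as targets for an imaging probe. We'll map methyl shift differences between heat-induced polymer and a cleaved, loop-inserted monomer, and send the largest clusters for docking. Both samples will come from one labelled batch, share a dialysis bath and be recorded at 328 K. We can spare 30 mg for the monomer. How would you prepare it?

**Best answer:** People usually fear that pH or temperature differences will produce false patches, but your shared bath and acquisition temperature take care of that.

What I notice is that you define "unique" by subtraction, and have yet to decide what gets subtracted. A difference map contains the quirks of both samples. If making the baseline alters one corner of the molecule, that corner lights up as a compact, reproducible patch, just as a real discovery would.

Your baseline depends on where the reactive loop is cut. Glu-C is attractive because it turns over without being trapped, but it cuts at P5–P4, so four residues are missing from the strand that enters sheet A. Two clusters of methyls around the base of the sheet then shift by as much as 0.3 ppm. You could spend your docking effort on sites that look the same in polymer and in normally cleaved monomer.

Cut at the canonical P1–P1′ bond with chymotrypsin, and accept that much of your 30 mg will end up as covalent complex. After a small pilot, mix bovine chymotrypsin and antitrypsin at about 1:1.5 by moles and leave them overnight at 37 °C. Add an inhibitor cocktail covering serine proteases, then run anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient. Pool the fractions that SDS-PAGE shows to be free of complex and intact monomer, confirm the cut by mass spectrometry, and dialyse that material alongside your polymer.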